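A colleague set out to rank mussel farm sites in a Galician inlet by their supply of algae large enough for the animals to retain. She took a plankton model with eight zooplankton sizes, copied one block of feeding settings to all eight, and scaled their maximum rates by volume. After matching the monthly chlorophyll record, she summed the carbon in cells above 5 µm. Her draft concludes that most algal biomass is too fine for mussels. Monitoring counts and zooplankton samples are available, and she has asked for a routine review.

The shortage of mussel food may come from the copied settings. When grazers of every size stop eating at one prey level, minute algae probably gain too much protection on top of their advantage in nutrient uptake. They can displace diatoms even in rich water, and total chlorophyll will not reveal it.

Before ranking sites, she should make the stopping level depend on grazer volume V in µm³, using T = 0.012·V^0.27 mmol C/m³. With F as a grazer's preference-weighted prey total, its usable food becomes X = max(F − T, 0). Specific ingestion, shared among prey, is gmax·X/(X + k)·(1 − exp(−ΛX)). Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

She should also try a coefficient of 0.025 and a uniform threshold, leaving everything else alone. The scaling has little independent support, so the monitoring data must decide. The run to keep is the one that best reproduces group biomass, its seasonal order and the ratio of zooplankton to algal carbon.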